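An arginine lies in the pocket with which the kinase Fes binds phosphorylated partners. Replacing it prevents binding and leaves the domain folded, yet can also perturb a surface that switches the enzyme on. Some activity supposedly lost with binding is therefore possibly lost through that surface. Wherever functions share structure, damage aimed at one can exaggerate its importance.

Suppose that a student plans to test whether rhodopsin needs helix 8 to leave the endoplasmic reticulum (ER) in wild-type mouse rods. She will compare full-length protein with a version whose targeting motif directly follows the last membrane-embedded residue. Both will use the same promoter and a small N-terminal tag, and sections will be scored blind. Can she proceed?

Her alteration also reaches beyond its target. Helix 8 stands where the pocket did, while the counterpart of the activating surface is a lysine bordering the membrane, which probably fixes the last transmembrane helix in place. Her construct lacks both. It will be retained, and helix 8 will wrongly appear indispensable.

She should first complete a set of four truncations: bare, motif only, lysine only, and lysine plus motif. In these rods, a flush cut conceals the motif's activity, whereas lysine and motif together allow partial ER escape without helix 8. A neutral residue in the lysine's position should help distinguish charge from spacing. She can then restore helix 8 separately and measure its contribution against the lysine-plus-motif construct.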